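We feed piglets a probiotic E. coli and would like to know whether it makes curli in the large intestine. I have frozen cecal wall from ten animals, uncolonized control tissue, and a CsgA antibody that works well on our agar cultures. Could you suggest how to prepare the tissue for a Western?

Plan on three acid treatments, since the single one used for cultures can leave tissue curli stuck in the well, mimicking a negative. In a hood, suspend the washed, SDS-insoluble pellet in 90% formic acid. Freeze for an hour at −80°C, then lyophilize for 24 hours on acid-compatible equipment. Repeat twice with fresh acid. Load unboiled, blot the wells too, and look for CsgA monomer (15–17 kDa) and dimer. This is extrapolated from Salmonella in mice, so compare zero, one and three rounds, checking that signal leaves the well for the bands.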